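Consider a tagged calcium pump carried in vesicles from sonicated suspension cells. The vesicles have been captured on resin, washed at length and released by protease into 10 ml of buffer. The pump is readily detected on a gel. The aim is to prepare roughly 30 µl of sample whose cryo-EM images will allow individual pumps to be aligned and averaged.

Each image is a projection of everything in the ice, so it sums pump, membrane and whatever else left the resin. The preparation follows from that fact.

1. Randomly placed molecules add noise even when individually invisible. For independent sources, signal-to-noise is S/√(N² + B²), where S is pump signal, N is ordinary imaging noise and B is noise from carryover. Washing need not make B negligible.
2. A centrifugal filter enriches all retained species together. It puts more vesicles in view, but raises B without increasing each pump's S.
3. Lowering B requires separation. Vesicles are excluded from size-exclusion beads, whereas free proteins and small fragments enter and are delayed. The vesicles need not separate from each other.

Therefore, concentrate to 0.5 ml, spin for 2 minutes at 10,000g, and load a cold Superose 6 Increase 10/300 in elution buffer. Collect the void near 8.5–9 ml, reduce it to 30 µl and freeze at once.

Contrast and distribution can improve substantially, although this mechanism remains only probable. Test the gain against unfractionated eluate at equal vesicle concentration and ice thickness.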